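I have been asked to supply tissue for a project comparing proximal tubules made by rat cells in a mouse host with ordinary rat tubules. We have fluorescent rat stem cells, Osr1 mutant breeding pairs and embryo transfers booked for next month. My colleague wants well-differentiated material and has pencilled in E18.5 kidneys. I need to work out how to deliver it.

Mouse embryos carrying enough rat cells to rescue kidneys, around 30–40% in tail, are not expected to outlive E14.5. An E18.5 harvest could leave us nothing to compare.

I will dissect at E13.5, genotype, and chart kidney counts against tail flow cytometry, both to identify rescued nulls and to test that tentative cutoff. Their kidneys will spend five to seven days on filters in DMEM with 10% serum before LTL staining. Stage-matched rat rudiments will get identical treatment. Our comparison will then concern cultured tubules, leaving renal function untested.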